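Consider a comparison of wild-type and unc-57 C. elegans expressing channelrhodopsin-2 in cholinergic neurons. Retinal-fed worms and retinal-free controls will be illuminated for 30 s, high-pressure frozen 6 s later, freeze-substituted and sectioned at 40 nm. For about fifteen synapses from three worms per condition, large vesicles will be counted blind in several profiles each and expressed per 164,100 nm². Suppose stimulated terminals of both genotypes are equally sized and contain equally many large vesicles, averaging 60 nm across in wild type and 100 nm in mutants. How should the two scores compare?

Your two genotypes share the section thickness, reference area and terminal size, so it is tempting to assume that any sampling error cancels. But you are counting vesicle profiles, and a bigger vesicle is more likely to be cut by a given section. The expected count per area is the number per volume multiplied by the sum of vesicle diameter and section thickness. That sum is 60 + 40 = 100 nm in wild type and 100 + 40 = 140 nm in mutants. Put another way, each wild-type vesicle appears in about 2.5 sections and each mutant vesicle in about 3.5. Dividing by 164,100 nm² leaves that difference intact, and the retinal-free controls cannot correct it.

Could missed grazing cuts offset this? Thin caps are hard to recognize in both genotypes, but losing roughly 10 nm at each pole changes the ratio to 120/80, or 1.5. A size cutoff for calling a vesicle large would probably widen the gap further, because 60 nm vesicles are more easily mistaken for ordinary synaptic vesicles. Neither effect is likely to restore equality.

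You should therefore expect the mutant score to be roughly 1.4 times the wild-type score, perhaps somewhat more, despite equal numbers of vesicles. To compare abundance, count each vesicle once through serial sections, or use a disector on adjacent sections. As an approximate correction, multiply each score by 40/(40 + diameter), which is 0.40 for wild type and 0.29 for mutants, and report vesicle size separately.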